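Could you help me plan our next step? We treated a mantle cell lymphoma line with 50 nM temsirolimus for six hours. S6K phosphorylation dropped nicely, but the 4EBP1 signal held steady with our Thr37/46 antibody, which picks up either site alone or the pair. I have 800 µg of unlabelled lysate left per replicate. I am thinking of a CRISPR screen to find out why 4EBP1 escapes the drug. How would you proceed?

What catches my eye is "either site alone or the pair". Your band could hold steady while doubly phosphorylated 4EBP1 gives way to singly phosphorylated protein, so there may be no escape to explain. Before screening, digest 150 µg per sample, leaving both sites and the epitope together. Spike in equal heavy standards for each form, enrich with your existing antibody, and run mass spectrometry. For each form separately, divide the treated endogenous/standard ratio by the control's, then by the change in total 4EBP1. Loss of the double form means it responded.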